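Compensatory mutation is meant to prove that a bacterial small RNA pairs with a messenger. You change the small RNA, then make a matching change in its target to restore regulation. But if those bases also pair with a second essential site, you have broken two contacts and mended one, and a true interaction fails the test.

The difficulty is general, since a part altered for one of its jobs may have others.

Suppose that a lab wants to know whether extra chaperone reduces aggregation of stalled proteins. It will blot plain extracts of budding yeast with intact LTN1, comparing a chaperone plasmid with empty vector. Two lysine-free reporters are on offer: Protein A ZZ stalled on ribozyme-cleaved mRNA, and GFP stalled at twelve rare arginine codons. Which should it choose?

Both reporters have been rewritten to remove a single function, and such rewriting can take a second function with it. The lysines correspond to the mutated bases. Their known job is to accept ubiquitin from Ltn1, and their overlooked job may be to keep the carrier stable. Too little carrier could leave both lanes empty, making a useful chaperone look irrelevant.

Unlike the RNA experiment, this one offers no obvious second site to repair, so the answer lies in the choice of reporter. Lysine removal lets Rqc2 add aggregation-promoting tails, but that is no guarantee of visible aggregates. Lysine-free GFP accumulates poorly, perhaps through misfolding, and its rare-codon version shows none in plain extracts.

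Choose ZZ, which tolerates the change, and keep its ribozyme, because the stall may contribute to its conspicuous aggregates. Clear lysates at only about 1,000 g for five minutes, and confirm a slow aggregate smear with empty vector before testing the chaperone.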